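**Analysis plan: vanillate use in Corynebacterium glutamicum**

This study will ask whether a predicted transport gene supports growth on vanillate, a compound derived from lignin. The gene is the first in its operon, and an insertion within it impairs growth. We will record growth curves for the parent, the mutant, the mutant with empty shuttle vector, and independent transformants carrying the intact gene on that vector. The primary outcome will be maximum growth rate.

Attribution will require more than restored growth, because plasmid-chromosome recombination could reactivate downstream genes in every transformant while leaving the empty-vector control unchanged. As evidence for this mechanism is limited, we will test it directly. Each assayed culture will undergo RT-qPCR for downstream genes. Each rescued clone will also undergo junction PCR for integration and PCR from outside the cloned region for repair. We will declare the gene sufficient for rescue only where growth recovers while downstream genes remain silent. Where their expression returns, we will attribute rescue to the operon and report the gene's role as unresolved.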